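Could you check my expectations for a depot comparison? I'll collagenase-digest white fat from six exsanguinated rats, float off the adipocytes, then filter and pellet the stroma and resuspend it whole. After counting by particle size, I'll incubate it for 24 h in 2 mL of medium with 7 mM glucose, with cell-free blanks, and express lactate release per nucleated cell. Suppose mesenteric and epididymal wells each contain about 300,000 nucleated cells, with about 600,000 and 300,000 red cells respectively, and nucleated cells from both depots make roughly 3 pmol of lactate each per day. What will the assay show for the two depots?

Your nucleated cells should make about 900 nmol of lactate per well in a day, which is 0.45 mM in 2 mL and readily measurable against a low-lactate blank. That requires only about 0.45 μmol of the 14 μmol of glucose available, so substrate will not limit either depot.

Red cells are entirely glycolytic, and your mesenteric wells have twice as many, so they could in principle create a depot difference. They are small and metabolically slow, however. At a rough rate of a few millimoles of lactate per litre of cells per hour, and about 60 fL per cell, each makes around 0.005–0.01 pmol a day. That adds about 3–6 nmol to mesenteric wells and half as much to epididymal wells, under 1% of either total. They would need to be some 30–60 times more active to open even a 10% gap.

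They would matter more if counted as nucleated cells, which would give apparent rates of 1 and 1.5 pmol. Rat red cells are smaller than nearly all stromal cells, though, so a suitable size threshold separates them, and one nuclear-stained count will confirm the setting.

You should see essentially the same result for both depots: about 0.45 mM lactate above blank, or 3 pmol per nucleated cell per day. The unequal red cell contamination will be lost in ordinary assay variation, and you do not need a lysis step.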